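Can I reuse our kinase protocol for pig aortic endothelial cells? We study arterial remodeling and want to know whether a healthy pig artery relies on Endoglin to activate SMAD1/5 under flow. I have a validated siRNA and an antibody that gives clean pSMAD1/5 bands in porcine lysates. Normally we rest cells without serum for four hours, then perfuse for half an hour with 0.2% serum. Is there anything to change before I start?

Yes, change the perfusate first. Serum carries the ALK1 ligands BMP9 and BMP10. Multiply your serum fraction by about 0.5–15 ng/mL to estimate BMP9: your recipe provides only 1–30 pg/mL, whereas half-maximal activation takes around 50 pg/mL. Endoglin's help with ligand capture could therefore matter far more in your chamber than in a pig.

Leave your main cultures unstarved in 20% serum, static controls included. Run control and knockdown cells at low and high shear, say 1 and 30 dyn/cm², ramping up gradually for long high-shear runs. Harvest separate slides at half an hour and 24 hours, and compare the siRNAs within each condition. Keep your kinase protocol as a side comparison.

The late harvest matters because, in rich medium, Endoglin loss can leave the early response intact yet elevate pSMAD1/5 a day later. That expectation rests on limited work in cultured human vein cells, so let these comparisons establish what pig cells do. Call Endoglin required only if a deficit survives in 20% serum.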